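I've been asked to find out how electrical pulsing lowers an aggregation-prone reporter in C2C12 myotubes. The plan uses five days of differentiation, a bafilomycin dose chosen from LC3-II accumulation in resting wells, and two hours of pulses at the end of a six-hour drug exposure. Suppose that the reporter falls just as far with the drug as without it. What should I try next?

My instinct would be to move on to the proteasome. But the inhibitor will have been approved under one condition and trusted under another. A treatment can interfere with the tool used to study it, and then a pathway that was never shown to be shut looks dispensable.

Here the pulses are the untested condition. In SH-SY5Y cells, stimulation can wipe out most of the LC3-II buildup caused by bafilomycin. Nobody knows why, and the evidence is slim, so in muscle I can only suspect it. If it happens, I could abandon autophagy without having tested it.

My next experiment is therefore on the block itself. I'll give reporter-expressing myotubes vehicle or bafilomycin, each with sham or pulses, keep the drug on for all six hours, and lyse as the pulses stop. LC3-II, normalized to a loading control, should rise with the drug in sham wells, and by a similar amount in pulsed wells if the block holds.

If the pulsed rise is much smaller, I'll check viability and lysosomal acidity, then try lysosomal protease inhibitors, which would need the same validation. Only reporter loss under a block verified during pulsing would send me to another pathway.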